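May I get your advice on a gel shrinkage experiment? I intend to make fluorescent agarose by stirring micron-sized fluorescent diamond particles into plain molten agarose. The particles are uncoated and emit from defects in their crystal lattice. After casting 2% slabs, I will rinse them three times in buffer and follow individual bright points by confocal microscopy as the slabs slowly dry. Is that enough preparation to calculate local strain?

Yes, your buffer rinses are enough. Extra cleanup becomes an issue when agarose is reacted with a soluble dye. Some of that dye can remain unbound and mobile, for weeks of occasional water changes in the case of FAM. Such gels need a photobleaching check whenever the result relies on anchored fluorescence, and may need purification with DMSO and acetone.

Your light comes from defects inside solid diamond. No dye enters the preparation, so there is no unreacted dye to extract. The particles are also much larger than the pores of a 2% gel and are held by the network.

Disperse them well before the agarose sets, at a density low enough to distinguish neighbors. Rinse away loose surface particles and take a reference stack. During drying, image often enough that each point moves much less than the spacing between points. Match particles between stacks, correct for stage drift, and calculate strain from how displacement varies with position.

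Keep the three rinses and go ahead with the tracking.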